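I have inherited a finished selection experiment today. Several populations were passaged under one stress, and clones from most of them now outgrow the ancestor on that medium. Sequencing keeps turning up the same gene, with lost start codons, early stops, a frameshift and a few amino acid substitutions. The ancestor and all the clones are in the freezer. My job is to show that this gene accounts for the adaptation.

My first thought is to knock it out, but what would a sensitive knockout tell me? Only that complete loss doesn't help. These alleles look dead on paper, yet they might retain some activity, and they could confer resistance while a deletion does the opposite. I would then drop the right gene.

So the strains I most need are the exact changes, each placed at the native locus of the ancestor with the surrounding sequence intact. I'll pick several, including a substitution and an apparent null. Any marker goes into the wild-type control too. A deletion can come along for comparison.

I'll spot tenfold dilutions of ancestor, reconstructions, evolved clones and deletion on the original selecting medium and on unstressed medium. A reporter or similar stress won't do, since the deletion could agree there and still diverge under selection.

If a reconstruction matches its clone, that allele is sufficient. A backcross will check linkage and help locate other contributors if it falls short. Deletions often do mimic such alleles, and I don't know how common reversals are, so I'll claim equivalence only if my plates show it.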